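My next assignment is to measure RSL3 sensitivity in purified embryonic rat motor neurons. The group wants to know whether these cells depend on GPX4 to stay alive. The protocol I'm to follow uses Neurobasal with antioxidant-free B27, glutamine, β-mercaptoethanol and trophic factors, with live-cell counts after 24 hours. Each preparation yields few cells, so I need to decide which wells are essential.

I need to spend some of those cells on the β-mercaptoethanol (BME). In mixed cultures derived from mouse stem cells, it protects against RSL3, antioxidant-free B27 notwithstanding. That isn't established for purified rat neurons, and results are mixed across labs, so I can't assume it either matters or doesn't. With only the usual medium, I might call the neurons GPX4-independent when an additive was keeping them alive.

I'll plate one preparation normally and assign half to BME-free treatment. Those wells get a complete exchange, with RSL3 diluted in BME-free medium, since topping up one-to-one would merely halve the additive. Both halves get fresh medium and twofold doses from 2 µM to below 1 nM. I mustn't trim the bottom doses, as the mouse cultures lose half their viability around 10 nM without BME.

Each half also needs vehicle, cell-free and RSL3 plus 1 µM ferrostatin-1 wells. I'll record both curves by medium, including any losses from withdrawal alone.

Should the killing curves overlap, the protocol stays. Should BME protect, with ferrostatin-1 rescuing the neurons that lack it, I'll remove it for the exposure day.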